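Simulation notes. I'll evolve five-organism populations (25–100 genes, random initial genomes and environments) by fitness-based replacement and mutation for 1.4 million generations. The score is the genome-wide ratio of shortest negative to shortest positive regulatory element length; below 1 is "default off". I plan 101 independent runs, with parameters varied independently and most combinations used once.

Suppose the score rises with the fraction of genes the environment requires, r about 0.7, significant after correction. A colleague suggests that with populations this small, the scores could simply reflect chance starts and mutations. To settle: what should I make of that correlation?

Drift will be strong with five organisms, so any single run could end at an unusual score. For chance to explain the trend, though, the random starts and mutations would have to line up with the required fraction across runs. They are drawn independently for each run, so they add scatter, which tends to weaken a correlation. That scatter is already counted in the significance test.

With 101 runs, r of 0.7 gives a t statistic near 10 and a rough 95% interval of 0.6 to 0.8, far beyond what luck would plausibly produce. Using most combinations only once is fine, because all the runs contribute to estimating the trend. The other parameters vary independently, so they should not be masquerading as this one.

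I'll treat the correlation as a real effect in this model, accounting for about half the variance in score. Environments requiring few genes push regulation towards "default off", and those requiring many push it towards "default on".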